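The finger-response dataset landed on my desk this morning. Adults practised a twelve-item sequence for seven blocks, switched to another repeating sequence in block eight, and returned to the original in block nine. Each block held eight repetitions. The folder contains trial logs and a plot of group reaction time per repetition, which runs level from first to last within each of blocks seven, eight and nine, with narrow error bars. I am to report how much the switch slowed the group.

The standard score compares the whole transfer block with its neighbours. Before using it, I should consider whether one number fairly represents each block.

It fails to do so when people are slowed sharply at first and then speed up as the new sequence repeats, which can begin within two or three repetitions. A slow start to the return block can also lift the baseline. In that case, pooling understates the disruption, and the opening repetitions need their own score.

Here, though, the plot is level within all three blocks, and the error bars are tight enough that a substantial change would show. There is no fading cost to average away and no slow return to contaminate the baseline. A short window would estimate the same quantity from fewer trials. I will use the ordinary whole-block score.

1. I will keep correct responses, apply the same exclusions to all three blocks, and tabulate errors in case people traded accuracy for speed.
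2. For each participant, I will take the median reaction time in blocks seven, eight and nine.
3. I will average the medians for seven and nine to get that person's baseline.
4. I will subtract it from the transfer median, so that cost = block eight − (block seven + block nine)/2.
5. I will report the mean cost across participants with a 95% confidence interval, and include the existing plot so that readers can see what was pooled.

In the write-up, I will call this the slowing produced by changing the sequence. It is not a pure measure of sequence knowledge, because response times alone do not reveal what anyone predicted. That limits the interpretation, but the calculation answers the question I was given, and I can run it this afternoon.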